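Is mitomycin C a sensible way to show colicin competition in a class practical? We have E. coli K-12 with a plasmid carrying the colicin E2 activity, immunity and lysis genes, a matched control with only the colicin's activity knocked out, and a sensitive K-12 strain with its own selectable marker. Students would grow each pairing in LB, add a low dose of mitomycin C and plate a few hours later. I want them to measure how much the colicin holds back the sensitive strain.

Yes, go ahead as planned.

Induction can mislead when a bacteriocin has no ready way out of the cell. Syringacin M of Pseudomonas syringae, for example, has no known dedicated lysis gene, and raising its transcription can leave competitors unharmed, probably because the protein stays inside. In that situation you dry the established mixture to free the protein, then let the survivors regrow before counting.

Your plasmid carries the lysis gene. The SOS response switches it on along with the colicin, so induction provides both synthesis and release, and there is no reason to add drying.

Mix the sensitive strain 1:1 with the producer and, separately, with the inactive control. Give both mixtures the same dose, keep an untreated pair, and count on selective plates. For each treatment, have students calculate log10(sensitive CFU with control / sensitive CFU with producer). A value of 1 means tenfold suppression. Mitomycin C harms the sensitive strain too, so choose a dose that leaves plenty of colonies in the control mixture.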